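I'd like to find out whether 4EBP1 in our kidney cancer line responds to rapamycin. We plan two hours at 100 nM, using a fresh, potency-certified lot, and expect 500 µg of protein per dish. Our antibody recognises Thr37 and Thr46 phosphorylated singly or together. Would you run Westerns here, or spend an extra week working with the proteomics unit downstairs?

Most people would fret about degraded drug, but a fresh, certified lot puts that to rest. Think instead about how much you are folding into one measurement. Whenever a total spans parts that respond differently, the gains eat into the losses. In worm lifespan work, a diet can reduce early deaths, yet a test summing over all ages misses the benefit because later deaths offset it.

Your band would sum 4EBP1 bearing two phosphates and 4EBP1 bearing one. Rapamycin can sharply reduce the former while raising the latter. The evidence is too narrow to say how closely they would balance in your line, but the error would be toward calling it resistant.

Go downstairs, since an unchanged band could mean either resistance or a large shift between forms. Bring your antibody, whose breadth makes it a good capture reagent. Digest 100–200 µg per sample with a protease that leaves the epitope and both sites on one peptide. Add the same amounts of heavy single and double standards to each digest, capture on antibody beads overnight at 4°C, and read by MALDI. For each form separately, divide the treated peptide-to-standard ratio by the control's, then by the fold change in total 4EBP1.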